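A hasty reader takes a brightly labelled preparation of virus-like particles to mean that those particles carry the dye. Yet when surface amines are labelled, a minority of co-purified cell vesicles can take nearly all of it.

Likewise, fluorescent DNase I is used to map unpolymerized actin in growing nerve tips, but also binds filament ends and mitochondria. Extra central staining probably makes the edge seem less enriched. Each total includes an uncounted contributor.

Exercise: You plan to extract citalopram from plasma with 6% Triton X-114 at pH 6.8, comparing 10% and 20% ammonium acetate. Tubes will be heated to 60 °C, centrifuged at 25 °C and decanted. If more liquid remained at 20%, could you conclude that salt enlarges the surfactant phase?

Solution: The volume remaining is a bulk measurement, which rises whichever component is added. The surfactant corresponds to the virus-like particles or free actin, and retained water to the vesicles or mitochondria. You could therefore report swelling where none occurred.

The conclusion is unsafe because 10% salt gives two layers, whereas 20% can give three: aqueous, surfactant, aqueous. Decanting leaves the last two together. Unlike the stain's extra binding sites, this contributor can simply be removed. After decanting, lower a microsyringe to the tube bottom, slowly take out the aqueous layer, and compare the surfactant volumes before any dilution.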